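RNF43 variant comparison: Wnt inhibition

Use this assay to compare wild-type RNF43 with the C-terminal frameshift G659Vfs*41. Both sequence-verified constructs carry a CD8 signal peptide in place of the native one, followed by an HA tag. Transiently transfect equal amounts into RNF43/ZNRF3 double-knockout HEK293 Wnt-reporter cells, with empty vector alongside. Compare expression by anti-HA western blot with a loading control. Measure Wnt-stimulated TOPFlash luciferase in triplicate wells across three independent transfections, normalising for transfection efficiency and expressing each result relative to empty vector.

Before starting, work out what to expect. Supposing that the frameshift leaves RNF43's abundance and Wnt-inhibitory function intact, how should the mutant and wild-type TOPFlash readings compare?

I start with what these cells do without a construct. Lacking both RNF43 and ZNRF3, they clear Frizzled poorly from the surface, so Wnt should give a strong TOPFlash signal with empty vector. Restoring active RNF43 should promote Frizzled removal and lower that signal. The frameshift leaves the ectodomain, transmembrane segment and RING domain in place, so the supposition of intact function is mechanistically reasonable.

Could the CD8 signal peptide and HA tag distort the comparison? The signal peptide is cleaved during entry into the endoplasmic reticulum, and the remaining tag is small. They might change absolute expression or activity, but both constructs carry the same modification. To mislead me, it would have to affect the two proteins differently, although they differ only in the distant cytoplasmic tail, across the membrane from the tag. I see no good reason to expect that, and suppression by wild type will show directly that the tagged protein works. The N-terminal tag also lets the blot detect both forms through the same epitope.

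I also wonder whether transient overexpression could push both readings to the floor and hide a modest defect. That would limit how finely I could claim equivalence from an unknown mutant, but it cannot change the prediction when abundance and function are assumed to be intact.

I therefore expect the mutant and wild type to give about the same normalised TOPFlash reading, both well below empty vector, with a mutant-to-wild-type ratio near one within the variation between transfections. The anti-HA blot should show comparable amounts, with the mutant running somewhat smaller because it has about 700 residues against 783. The assay as planned should show that retained inhibition.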